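Anyone culturing prion-infected brain slices might assume that doubling the endpoint used for tissue overproducing prion protein allows ample time for normal tissue. Normal slices, however, take around twenty weeks to lose neurons. At twelve they look spared, and a protective compound cannot be judged.

A red cell researcher might equally expect Yoda1, which dehydrates cells within minutes in saline, to need only an extra hour in culture medium. It needs about six, probably owing to lower calcium, so early samples suggest that it does nothing. In each case, a seemingly generous allowance is still anchored to the fast example, and slowness is read as absence.

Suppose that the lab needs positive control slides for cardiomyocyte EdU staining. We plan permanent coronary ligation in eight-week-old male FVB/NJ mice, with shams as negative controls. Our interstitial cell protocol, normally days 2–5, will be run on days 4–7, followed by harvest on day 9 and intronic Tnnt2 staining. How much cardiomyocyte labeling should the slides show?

These dates are a small adjustment to a faster population's schedule, so a long lag would still look like no response. Interstitial cells match the overproducing slices and the saline assay, while cardiomyocytes match their slow partners. Expect nearly negative slides, which could get a sound stain rejected.

Cardiomyocyte DNA synthesis in this model peaks near days 12–15, at only about 0.5% of border and 2% of infarct nuclei. First-week values are roughly tenfold lower or worse. The timing is approximate and unexplained. Unlike neuron loss, this response passes, so the injections must coincide with it.

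1. Inject 200 µg EdU intraperitoneally daily on days 12–15.
2. Harvest on day 17, and cut five sections at 500 µm intervals from the ligature.
3. Confirm EdU delivery by finding labeled interstitial cells.
4. Bank slides rich in surviving infarct cardiomyocytes, where about one nucleus in fifty should be positive.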